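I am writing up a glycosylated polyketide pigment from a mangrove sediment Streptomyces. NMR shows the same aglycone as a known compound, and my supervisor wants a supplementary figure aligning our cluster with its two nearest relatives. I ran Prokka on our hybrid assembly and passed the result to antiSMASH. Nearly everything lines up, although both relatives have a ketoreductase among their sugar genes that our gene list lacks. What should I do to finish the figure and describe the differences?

Hold off on describing that ketoreductase as lost. With default settings, Prokka throws out a protein-coding prediction when an RNA prediction overlaps it, and one unconvincing tRNA on the reverse strand is enough. Your antiSMASH run simply reused the surviving genes, as it would even with gene finding enabled.

The essential step is to repeat the run from sequence alone:

`antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir mangrove_raw hybrid.fasta`

Do this for both relatives too, carrying over their published labels. Draw the links from protein similarity and gene order, and transfer your locus tags last, using strand and coordinates.

Nobody has a good estimate of how common this artefact is, so test your own locus. Query the assembly by tblastn with a relative's ketoreductase, look for a tRNA between the flanking genes, and see whether `prokka --cdsrnaolap` brings the gene back.

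If a complete, conserved frame overlaps an RNA call there, label it "present with an annotation conflict", without claiming that the enzyme is active. Report a real absence only if the interval is fully assembled and the searches reveal no equivalent gene.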